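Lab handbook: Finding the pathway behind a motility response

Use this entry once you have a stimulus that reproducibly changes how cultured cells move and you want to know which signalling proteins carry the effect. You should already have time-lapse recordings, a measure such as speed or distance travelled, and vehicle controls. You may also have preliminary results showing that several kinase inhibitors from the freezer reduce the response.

Include the following in your first full experiment. Counting each effective drug as a required kinase overcounts, because several drugs may act on one unintended protein. That error survives replication, viability testing and proof of reduced substrate phosphorylation.

1. Tabulate known off-targets at the planned concentrations. Overlaps identify rival explanations. For example, Go6983 (PKC) and LY294002 (PI3K) both reportedly affect L-type calcium channels.
2. Give every inhibitor a chemically unrelated partner, such as wortmannin at up to 1 µM for LY294002. Unrelated compounds are less likely to share off-targets. This matters most, so cut pathways before cutting partners.
3. Block any shared off-target with two drug classes, to learn whether that alone stops movement. For L-type channels, use nifedipine and diltiazem. This particular explanation does not apply to cells without functional L-type channels.
4. Titrate each compound in stimulated and unstimulated cells. This reveals effects on basal movement. Needing far more drug to stop the response than to inhibit the kinase points to another target.
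5. Apply activators by themselves, including those of the receptor's canonical pathway. They show whether a pathway is sufficient, though they cannot establish necessity. A negative PMA result leaves atypical PKCs untested.
6. Verify apparently ineffective drugs across the whole recording, because decay can produce a false negative. Replenish wortmannin and blot for phospho-Akt.
7. Analyse movement and other outputs, such as gene induction, separately. A spared output suggests that the receptor still works and the pathway branches.
8. Assign a kinase only when independent perturbations agree. When a partner drug suppresses the kinase without affecting the response, record the first hit as probably off-target. With one drug, record only sensitivity to that drug.
9. Test the alternative just as strictly, because concentrated channel blockers also hit other proteins. Keep channel involvement provisional until you have knocked the channel down and measured whether the kinase inhibitors lower calcium entry.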